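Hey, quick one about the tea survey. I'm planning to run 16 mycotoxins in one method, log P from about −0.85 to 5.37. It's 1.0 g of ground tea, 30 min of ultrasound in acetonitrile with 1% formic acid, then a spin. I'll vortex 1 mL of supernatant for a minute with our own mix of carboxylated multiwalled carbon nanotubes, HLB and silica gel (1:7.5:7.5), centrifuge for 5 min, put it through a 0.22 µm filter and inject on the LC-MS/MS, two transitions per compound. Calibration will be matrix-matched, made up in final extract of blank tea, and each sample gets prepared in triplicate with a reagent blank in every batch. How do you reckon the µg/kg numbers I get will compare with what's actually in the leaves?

I'm looking first at where the standards enter. They go into finished blank extract, so they correct for ion suppression, provided the blank resembles your teas, but not for anything lost earlier. Your numbers will therefore be roughly the true content multiplied by recovery.

That makes me wonder about the sorbents. Nanotubes can hold flat aromatic molecules such as aflatoxins and sterigmatocystin, while silica can hold polar ones. To miss a toxin or badly underestimate it, though, the mix would have to take most of it out of solution. Here the nanotubes are only a sixteenth of the blend, and abundant tea pigments and polyphenols compete for their surface. Acidified acetonitrile is a strong eluent for HLB, so even the greasy end of your range should mostly stay dissolved, and the acid weakens ionic binding. With a normal sorbent dose, I'd expect modest losses rather than wholesale removal.

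My other question is whether dry leaf gives everything up without added water. Thirty minutes of ultrasound on ground material should extract most neutral mycotoxins reasonably well. The most polar ones may lag, and fumonisins, if they're on your list, could be substantially low because they extract much better with water present. That is a concern for particular compounds more than for the whole panel.

On balance, I'd expect most results to be reasonably close to the real content and a little low, at a rough estimate 70–100% of it. I'd go ahead, and establish the figure for each toxin by comparing blank tea spiked before extraction with your matrix-matched standards. Since spikes extract more easily than native contamination, I'd also try one contaminated tea with and without pre-wetting. Report the recoveries with the survey results, and say whether you corrected for them.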